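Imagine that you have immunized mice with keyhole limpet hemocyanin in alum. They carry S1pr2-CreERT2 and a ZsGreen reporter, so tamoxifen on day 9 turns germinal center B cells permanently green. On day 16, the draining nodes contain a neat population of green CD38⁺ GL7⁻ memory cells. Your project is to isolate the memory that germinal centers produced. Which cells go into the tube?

If you take them all, about half may never have seen a germinal center. Activated B cells trigger this driver too, and some become memory directly. That continues throughout the response, so postponing tamoxifen gains you nothing.

Could you keep only switched cells? You would throw away over half your target. Could you use antigen bait? The unwanted cells may bind it more often.

Instead, ask how much each cell has divided. Breed in Vav-tTA and Col1a1-tetO-H2B-mCherry. On day 6, stop mCherry synthesis with 2 mg of intraperitoneal doxycycline, followed by six days of water containing 1 g/L doxycycline and 5% sucrose. Every division now halves the red signal. Keep your tamoxifen and harvest dates. In each mouse, let follicular cells define bright and germinal center cells define dim, meaning four or more divisions. Then sort the green memory cells that are dim red, whatever their isotype.

Call them predominantly germinal center-derived, because cells can also proliferate elsewhere. Not every lab sees the same picture, so test your dim cells for more mutations and higher CD80 and PD-L2.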